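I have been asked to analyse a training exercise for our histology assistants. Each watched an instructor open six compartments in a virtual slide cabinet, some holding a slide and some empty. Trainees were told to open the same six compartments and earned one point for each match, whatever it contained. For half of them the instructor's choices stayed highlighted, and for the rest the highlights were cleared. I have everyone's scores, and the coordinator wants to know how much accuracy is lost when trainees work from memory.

Before I average anything, could clearing the highlights have changed what these people were trying to do? That is a concern when learners are supposed to collect rewards by keeping a demonstrator's successes and dropping the failures. With the display gone, a minority may repeat everything they saw. They score badly while remembering every location, and the group mean makes them look forgetful.

Here, though, the points are for matching, and an empty compartment counts as much as a full one. A trainee who repeats everything gets six out of six. Faithful copying cannot depress either group's score, so I have no reason to sort people by strategy.

The ordinary comparison will do. I will calculate each trainee's mean proportion of matches, subtract the cleared group's average from the highlighted group's, and attach a Welch 95% confidence interval, with one value per trainee. After checking the plot for ceiling effects and recording errors, I will give the coordinator that difference as the cost of working from memory.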